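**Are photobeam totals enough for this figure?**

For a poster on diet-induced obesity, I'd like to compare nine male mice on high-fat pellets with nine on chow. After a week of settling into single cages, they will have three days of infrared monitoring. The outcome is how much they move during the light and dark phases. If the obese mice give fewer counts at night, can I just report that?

**Best answer:** Yes. The trouble with these cages arises when pauses between beam breaks are converted into sleep, because that conversion misses the extra sleep that EEG shows in diet-induced obese mice. Your outcome is movement, and raw counts serve well for comparing it. Lower dark-phase activity is just what obese males typically show.

Add up each animal's counts for each phase, average over the three days, and compare the diets. If the night counts are lower, put "reduced dark-phase locomotor activity" on the poster.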